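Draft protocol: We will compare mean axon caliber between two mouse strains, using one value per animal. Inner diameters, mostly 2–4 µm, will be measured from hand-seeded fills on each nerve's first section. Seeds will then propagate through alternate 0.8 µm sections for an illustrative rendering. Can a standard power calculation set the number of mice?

Comments: Counting axons as independent replicates is the familiar worry, but you use one mean per animal.

Passing positions across gaps makes small targets easier to lose. For axons this fine, omitting alternate sections brings about 35% more corrections than tracing them all, probably because seeds slip outside. Your rendering may well pay that price.

To affect animal numbers, though, those failures would have to reach the caliber measurements. These are complete before any seed moves, so neither their mean nor their variance can change. Use the ordinary calculation.

1. Choose the smallest strain difference worth detecting.
2. Estimate the between-animal standard deviation of mean caliber.
3. Calculate group sizes at your chosen power, with no allowance for tracing failures.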